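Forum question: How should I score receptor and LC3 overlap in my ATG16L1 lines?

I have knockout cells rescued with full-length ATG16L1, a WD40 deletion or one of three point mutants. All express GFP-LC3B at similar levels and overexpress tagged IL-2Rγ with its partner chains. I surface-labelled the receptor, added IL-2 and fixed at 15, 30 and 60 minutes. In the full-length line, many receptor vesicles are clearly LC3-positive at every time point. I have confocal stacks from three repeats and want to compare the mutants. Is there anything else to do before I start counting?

Best answer: You can count the images you have.

The thing to consider in this assay is whether receptor and LC3 stay together long enough to be seen. Visible overlap is roughly the arrival rate multiplied by the residence time, so brief encounters can leave every genotype near background. That is the likely reason IL-10RB shows so little overlap after IL-10 alone, and for that receptor you would pretreat with bafilomycin A1 to reveal the overlap and its WD40 dependence.

Your full-length cells, however, already show plenty of LC3-positive vesicles with ligand alone, as overexpressed IL-2Rγ can. There is no missing signal to recover. Adding the drug would alter trafficking and crowd the cells with ordinary autophagosomes, so keep your present regimen and analyse it as follows.

1. Code the files to hide genotype, and use the same detection thresholds for all lines within a repeat.
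2. Identify internal vesicles in the receptor channel, then score each for LC3.
3. For each cell, divide the number of LC3-positive receptor vesicles by the total number of receptor vesicles. Report the total as well, since a genotype may change how many vesicles form.
4. Shift the LC3 channel by several vesicle diameters, staying within the cytoplasm, and score again to estimate chance overlap.
5. Using only the full-length and deletion controls, choose the earliest time point that separates them clearly.
6. At that time point, average the cells of each line within each repeat and calculate (mutant − deletion)/(full-length − deletion). A value near 1 resembles full-length protein, and a value near 0 resembles the deletion.

If the controls never separate, do not rank the mutants, because the denominator will be mostly noise. Describe the result as colocalisation, since these images cannot prove that LC3 is lipidated on the receptor's own membrane.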